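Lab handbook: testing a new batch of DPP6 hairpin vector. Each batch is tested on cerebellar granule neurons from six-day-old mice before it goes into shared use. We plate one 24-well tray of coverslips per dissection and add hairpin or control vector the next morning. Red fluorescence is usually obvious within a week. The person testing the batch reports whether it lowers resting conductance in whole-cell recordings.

1. Reserve the rig for days 14–18 after plating. At 8–10 days the neurons are still changing electrically and the knockdown effect is smaller, so a good batch could fail. Same-day controls and capacitance normalisation cannot recover that missing signal.

2. Plan feeding and spare coverslips through day 18. If you need more cells, dissect again, because starting earlier dilutes the effect.

3. Verify maturity in controls, since fluorescence shows only expression. Require strong repetitive firing without sodium channel blockers, and steady resting potential and input resistance across days.

4. With any new culture protocol, pilot both groups near days 10, 14 and 18 before fixing the window. Our timing rests on limited evidence and may not transfer.

5. Alternate the groups so that drift affects both equally. Calculate G = ΔI/ΔV from small steps near rest.

6. Look for lower conductance, depolarisation and lower threshold current with unchanged capacitance, which together mark effective knockdown. Good batches may tie, because some conductance always remains.

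7. Confirm that conductance loses its sensitivity to pH 6.0. Do not judge this by firing, because acid also blocks sodium channels.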